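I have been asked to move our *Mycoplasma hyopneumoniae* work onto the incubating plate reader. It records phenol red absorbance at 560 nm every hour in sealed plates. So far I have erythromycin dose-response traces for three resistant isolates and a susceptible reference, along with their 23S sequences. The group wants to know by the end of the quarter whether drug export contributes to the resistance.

These traces arise because growing cells release acid, which lowers absorbance at 560 nm. Anything that slows growth flattens them, and the reader cannot tell me why. I will probe export with reserpine, but the 20 µg/mL customary elsewhere suppresses this species unaided. I could end up measuring an artifact very precisely.

My starting dose is therefore 5 µg/mL, at which growth can be normal and macrolide MICs can still fall a few hundredfold. Support for it comes from just one lineage, so my first plate gets no erythromycin. It gets about 10⁶ CFU/mL, constant DMSO, and reserpine at 0, 5, 10 and 20 µg/mL. I will take the highest level whose trace shows no lag, trying lower ones if necessary. Since absorbance is indirect, I also want matching colony counts every 24 hours to 96 hours, in both susceptible and resistant cultures.

Then I will run paired erythromycin series with one absorbance threshold, keeping solvent-only and reserpine-only wells. If MIC without inhibitor divided by MIC with inhibitor repeatedly reaches four, I will report probable efflux beside the sequence. Smaller ratios leave the question open.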